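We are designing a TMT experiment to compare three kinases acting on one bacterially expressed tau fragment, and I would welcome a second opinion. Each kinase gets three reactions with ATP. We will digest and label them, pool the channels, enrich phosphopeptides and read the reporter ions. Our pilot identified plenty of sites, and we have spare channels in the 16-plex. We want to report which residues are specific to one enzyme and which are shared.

Give at least three spare channels to independent reactions containing tau and ATP but no kinase. Recombinant substrate can yield phosphosites by itself, and your current design would call them shared targets. Identification in the pool cannot show which reaction supplied a phosphate, and faint background is too erratic for one control channel. Spike equal β-casein into every reaction before digestion, process all alike, and normalise reporter intensities to it. Assign a site only where a kinase reproducibly raises it above the controls, beyond replicate scatter. Not every laboratory sees this background, so check yours in those channels.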